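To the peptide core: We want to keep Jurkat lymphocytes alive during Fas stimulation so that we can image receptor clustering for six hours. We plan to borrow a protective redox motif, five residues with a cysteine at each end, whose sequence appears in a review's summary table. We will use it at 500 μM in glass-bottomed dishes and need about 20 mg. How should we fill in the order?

Thanks for the details. Your source gives a string of residues, which is only part of a compound's identity. Summaries tend to drop modifications, and manufacturers fill the gaps with their defaults, so you can receive exactly what you requested and still not have the published substance.

Our default is free ends. A short peptide with terminal cysteines can protect lymphocytes when capped, yet severely damage them when uncapped. The evidence for that damage is thin and its threshold unknown, but at 500 μM you should expect to be imaging cells injured by their supposed protectant.

Look up the termini in the original methods, and write "N-terminal acetylation, C-terminal amidation" on the order, for any control peptide too. On delivery, check that the certificate says Ac- and -NH2. Reduce the peptide with dithiothreitol for 30 minutes at 37°C, matching the carryover in your controls. Before booking the microscope, try 10 to 600 μM without Fas stimulation for six hours in your imaging medium, and use only a dose that leaves about 90% viability or more.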